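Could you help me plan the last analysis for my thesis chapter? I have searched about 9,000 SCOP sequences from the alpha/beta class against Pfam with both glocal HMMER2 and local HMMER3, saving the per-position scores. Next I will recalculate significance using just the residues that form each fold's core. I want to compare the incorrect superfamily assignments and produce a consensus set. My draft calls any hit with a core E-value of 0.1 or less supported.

Replace that 0.1 with two empirically chosen cutoffs. You might expect dropping loop penalties to flatter HMMER2's mistakes most, yet HMMER3's reported mistakes generally end up looking more convincing. Your draft rule could retain half of the former and a large majority of the latter.

First, define the core from DSSP assignments. Where a model lacks a structure, use conservation, predicted secondary structure, complexity and globularity together, each weighted by its maximum of true-positive rate minus false-positive rate on solved structures. Models without core residues fall outside this analysis.

Second, list every Pfam model corresponding to each superfamily, as there are usually several. Label hits outside that list negative, and withhold some superfamilies for testing.

Third, total the core and remaining scores separately, turning each into an E-value using the model's parameters and your database size.

Fourth, and most importantly, build one curve per program:

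FPR(t) = (reported negatives with core E ≤ t) / (all reported negatives).

Select the same target on both curves and read off the two cutoffs. HMMER3 is likely to need one a hundredfold to a thousandfold tighter. Support for that size is slim, and your curves will show whether it holds for alpha/beta proteins. Do likewise for core E divided by remnant E, which is small when the core carries the match.

Fifth, form the consensus from unfiltered hits. Match those sharing a model and at least 90% overlap before imposing cutoffs. Score each by the two-program mean of (1 − FPR) × model coverage, entering zero where a program found nothing.

Finally, measure errors and sensitivity on the withheld superfamilies, and look at the structures behind the strongest negatives, since some resemblances may be real.

In the chapter, put counts beside percentages. HMMER2 may pass a smaller fraction of its negatives yet a greater number, and neither fraction is the error rate among accepted hits.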